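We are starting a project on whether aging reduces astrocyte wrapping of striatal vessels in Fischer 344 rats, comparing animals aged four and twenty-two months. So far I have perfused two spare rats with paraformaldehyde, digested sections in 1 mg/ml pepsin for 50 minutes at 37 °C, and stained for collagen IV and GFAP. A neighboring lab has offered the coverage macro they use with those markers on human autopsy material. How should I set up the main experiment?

Change how you find the vessels before using the aged animals. In perfused rat brain, GFAP-rich stretches often show faint or absent collagen IV, even with your digestion. The macro would skip them and read low, possibly by different amounts at each age.

1. Pilot an independent marker, such as a cold-perfused fluorescent dextran–acrylamide cast. Tomato lectin may miss over a third of vessel area in mice, and fluorescent gelatin can shrink their GFAP-positive area. This guidance is tentative and needs testing in rats.
2. Make sure that the marker survives processing and passes through heavily wrapped stretches. Compare GFAP against conventionally perfused tissue.
3. Generate surfaces from that marker only. Filling holes with GFAP would make your denominator depend on your outcome.
4. Set one contact distance from the offset to clearly apposed processes, and report each rat's percentage of surface within it.
5. At both ages, compare how often GFAP-rich and GFAP-poor segments lack collagen, matching depth and caliber. Recalculate coverage on collagen-positive segments to gauge the bias.

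Do not take collagen gaps as evidence that aging has removed basement membrane.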